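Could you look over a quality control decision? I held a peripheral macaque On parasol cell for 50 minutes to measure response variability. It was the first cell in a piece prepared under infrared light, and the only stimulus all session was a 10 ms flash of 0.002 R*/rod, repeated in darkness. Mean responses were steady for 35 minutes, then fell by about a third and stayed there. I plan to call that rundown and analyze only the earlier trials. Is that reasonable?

A variance computed hastily from all 50 minutes would count the falling mean as response noise, so you are right to trim the recording.

Dark responses do become misleading as a stability check once the tissue has seen a background. A circuit nonlinearity suppresses weak responses in darkness, and exposure appears to weaken that suppression, which can hide a decline. Such experiments need a repeated dim reference near 0.05 R*/rod/s. Your piece never saw a background, even for an earlier cell, and your flash strength never changed. You can therefore compare the dark responses directly.

Subtract each trial's preflash baseline, group consecutive trials into blocks, and plot each block's mean and standard error against time. Find where the means begin to sit persistently below the early level by more than their uncertainty, and drop everything from there onward. Calculate variability from the remaining trials. Report the cutoff and the flash strength, since dark gain depends on the flash used. There is no need to add a background to this protocol.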